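The lectin IB4 is meant to label microglia so that these immune cells can be counted. In mixed rat brain cultures, it marks round cells well but can miss branched ones. Confirming that stained cells are microglia never exposes the omission, which takes a probe that sees the other form.

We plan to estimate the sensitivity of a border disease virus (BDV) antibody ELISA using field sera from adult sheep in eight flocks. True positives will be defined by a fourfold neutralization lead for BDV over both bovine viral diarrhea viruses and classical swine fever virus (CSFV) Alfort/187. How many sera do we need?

The definition excludes a varied group with one probe, so unrecognised variants can slip through at any sample size. Alfort/187, a genotype 1 strain, is our IB4, and antibodies to a CSFV-related ovine pestivirus are our branched cells. Though evidence is limited, such sera generally favor BDV over genotype 1, while strongly neutralizing genotype 2. They could enter the study as true BDV positives.

Fix the definition first, since CSFV needs more than one representative. Type all candidates with two genotype 2 strains included, and ideally the ovine virus. Accept only sera whose BDV endpoint leads all other species fourfold. Then collect about 140 qualifying sera to estimate a sensitivity near 90% within five points, and more to allow for flock clustering.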